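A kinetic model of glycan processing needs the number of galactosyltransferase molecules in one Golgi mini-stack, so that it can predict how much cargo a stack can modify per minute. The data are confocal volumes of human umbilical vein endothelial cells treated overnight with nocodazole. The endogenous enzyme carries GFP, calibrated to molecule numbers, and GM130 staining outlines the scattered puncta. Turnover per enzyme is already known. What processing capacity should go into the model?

Capacity is turnover multiplied by copies per stack, so start with how stacks become puncta. Nocodazole disperses the ribbon, but some stacks apparently stay paired, and each pair is segmented as one object.

Take N objects, a fraction f of them dimers, and assume every stack holds m enzymes. Then:

Stacks = N(1 − f) + 2Nf = N(1 + f)

Mean enzymes per object = m(1 + f)

In endothelial cells, expect f near one half. Averaging puncta would therefore inflate both copy number and capacity roughly 1.5-fold.

To recover m, use the fact that pairing doubles length. Measure each GM130 object's long axis L, correcting for blur, and assign n = max(1, round(L/l)). The single-stack length l is about 0.6 μm, ideally confirmed by electron microscopy. Summing over the same objects in each cell gives:

m = Σ molecules / Σ n

Multiply this by turnover, and report your measured f.

Evidence for pairing differs between laboratories, so confirm some pairs by super-resolution. Test the equal-content assumption too: dimers should be about twice as bright as monomers.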